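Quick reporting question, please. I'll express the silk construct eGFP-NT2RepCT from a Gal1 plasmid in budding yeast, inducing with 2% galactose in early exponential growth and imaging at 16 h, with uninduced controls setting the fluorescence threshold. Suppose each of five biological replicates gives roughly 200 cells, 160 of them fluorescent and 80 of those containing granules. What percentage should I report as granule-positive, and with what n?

Galactose induction from a plasmid varies between cells, because copy number differs and some cells lose the plasmid or fail to induce. Granules can be scored only in cells with detectable fusion protein, so the fluorescent cells are the appropriate denominator. The independent unit is the culture, since cells within one culture share their growth and induction history.

You might wonder whether eGFP, which dimerizes weakly, contributes to the clustering. On its own it is generally diffuse in yeast, and in any case the number you are reporting describes the tagged construct. A tag contribution would bear on a claim about untagged silk protein, but it would not change this count or its denominator.

Report 50% of fluorescent cells as granule-positive (80 of 160), with n = 5 biological replicates. Calculate the percentage separately for each replicate, then give the mean and standard deviation of those five values, ideally plotting each point. The roughly 800 fluorescent cells belong in the legend as the number scored. Also state that 80% of cells were fluorescent, which lets readers recover the figure of 40% of all cells.

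Suitable wording would be: "After 16 h of induction, 50 ± [SD]% of eGFP-positive cells contained eGFP-NT2RepCT granules (mean ± SD, n = 5 biological replicates, approximately 160 fluorescent cells per replicate). Approximately 80% of cells exceeded the fluorescence threshold set using uninduced controls."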